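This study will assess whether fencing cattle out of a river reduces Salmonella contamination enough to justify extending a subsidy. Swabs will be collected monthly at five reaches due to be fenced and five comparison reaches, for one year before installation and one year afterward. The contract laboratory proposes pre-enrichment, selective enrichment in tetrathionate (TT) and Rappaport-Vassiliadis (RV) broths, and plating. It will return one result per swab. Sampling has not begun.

Every proposed route to an isolate passes through a selective broth. Both broths can miss river Salmonella that would grow directly from the pre-enrichment. Losses may exceed a tenth of positives and persist for months, which could distort the apparent effect of fencing. We will therefore require a direct plate from the first baseline visit, since adding it later would confound the comparison.

1. At BSL-2, each swab will be shaken for 20–24 hours at 42°C in 100 mL buffered peptone water containing 40 mg/L novobiocin.
2. Every pre-enrichment will be streaked onto XLT-4 on transfer day.
3. In parallel, 10 mL TT will receive 1 mL, and 10 mL RV will receive 0.1 mL. After 20–24 hours, with TT at 37°C and RV at 42°C, each will be streaked onto separate XLT-4.
4. If available for both years, modified semisolid RV will also receive 0.1 mL. Spreading growth will be plated after 20–24 hours at 37°C.
5. Plates will be incubated at 37°C and read at 24 and 48 hours. Up to three suspect colonies will be purified and confirmed by agglutination or PCR.
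6. Any confirmed isolate will make a swab positive. "Not detected" will require every route to be negative. Positives that fail serotyping will remain positive, with serovar missing.
7. The laboratory will report each route. For each month and group, we will divide positives missed by both broths by all positives.
8. The fencing effect will be the change in prevalence at fenced reaches minus the change at comparison reaches, allowing for season and repeated sampling. The subsidy recommendation will use all routes, with a broth-only analysis shown alongside.

Support for direct plating comes from a single laboratory, and the suggested cause, cell stress, is untested. Gains may differ with RV at 42°C, so step 7 will establish the benefit here.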